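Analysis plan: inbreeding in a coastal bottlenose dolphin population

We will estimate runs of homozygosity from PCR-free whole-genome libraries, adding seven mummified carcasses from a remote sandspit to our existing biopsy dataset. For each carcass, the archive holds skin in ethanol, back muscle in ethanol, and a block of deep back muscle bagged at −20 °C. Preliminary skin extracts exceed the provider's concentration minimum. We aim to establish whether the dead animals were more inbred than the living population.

The frozen muscle will be our first choice for libraries, because the inbreeding estimates require DNA long enough to sequence well. In mummified dolphins, it can retain longer fragments than weathered skin or muscle kept in ethanol. The high skin concentrations do not predict integrity.

Since muscle yields little, we will allocate tissue for several extractions per animal. Support for this preference is limited and differs between laboratories, so we will measure the DNA integrity number of muscle and skin extracts by automated electrophoresis and submit those that meet the provider's requirements.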